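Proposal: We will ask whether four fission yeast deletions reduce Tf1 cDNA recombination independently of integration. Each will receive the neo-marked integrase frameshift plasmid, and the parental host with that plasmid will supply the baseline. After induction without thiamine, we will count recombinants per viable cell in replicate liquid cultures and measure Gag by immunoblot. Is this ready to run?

Review: Poor survival of the deletions is the obvious concern, but counting per viable cell allows for it.

I paused longer over the baseline, since destroying a protein to stop one reaction also removes whatever else it does. Tf1 integrase assists recombination without catalysis, so a frameshift gives about 45% of wild type, against 67% for a stable, inactive enzyme. A host carrying intact integrase could therefore match the frameshift while being a third short, and be wrongly called integration-specific.

That error requires integrase protein on only one side of the comparison. Here the deletions carry the frameshift too, so every strain lacks its help, and only the host gene differs. A reproducible drop will show an effect that does not depend on integration. The frameshift in the parental host is the correct baseline, and I recommend proceeding as written.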